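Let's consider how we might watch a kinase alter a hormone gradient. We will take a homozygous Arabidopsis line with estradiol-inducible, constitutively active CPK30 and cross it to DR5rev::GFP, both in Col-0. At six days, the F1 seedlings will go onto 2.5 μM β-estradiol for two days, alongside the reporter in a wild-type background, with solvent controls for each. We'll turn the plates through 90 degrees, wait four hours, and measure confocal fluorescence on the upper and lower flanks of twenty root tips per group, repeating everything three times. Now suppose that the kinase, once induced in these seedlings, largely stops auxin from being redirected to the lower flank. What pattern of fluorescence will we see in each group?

The cross is worth a moment's thought, since it could in principle change how the kinase acts. Both parents are Col-0, however, and DR5rev::GFP reports auxin response without appreciably altering transport. The F1 carries one copy of the kinase construct, which might lower expression, but it would have to fall enough to lose the effect, and your premise is that the kinase works in these seedlings. Having one reporter copy may also make them dimmer than a homozygous control, but a lower-to-upper ratio within each root cancels that difference. Four hours is enough for new GFP to reveal a gradient.

You should see brighter fluorescence along the lower flank, in the lateral root cap and extending into the epidermis, in three groups: the wild-type reporter on solvent, the wild-type reporter on estradiol and the F1 on solvent. Their lower-to-upper ratios should be clearly above one. The induced F1 should show nearly equal flanks, with a ratio close to one and probably less downward bending. Signal should persist around the quiescent centre and columella, although two days of induction may change its intensity or spread, so the loss of asymmetry is the result to look for.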